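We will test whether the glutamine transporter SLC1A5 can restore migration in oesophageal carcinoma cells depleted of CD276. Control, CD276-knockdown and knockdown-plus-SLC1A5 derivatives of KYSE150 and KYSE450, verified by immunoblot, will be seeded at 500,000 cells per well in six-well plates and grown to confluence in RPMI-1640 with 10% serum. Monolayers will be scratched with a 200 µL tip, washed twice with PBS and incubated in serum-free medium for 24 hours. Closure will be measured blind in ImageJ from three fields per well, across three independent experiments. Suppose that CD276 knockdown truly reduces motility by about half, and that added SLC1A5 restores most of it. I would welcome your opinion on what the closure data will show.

Gap closure reflects movement from the wound edge, plus any cell division or loss, so each handling step matters only if it shifts these enough to obscure a twofold difference in motility.

Growth in 10% serum could leave the lines at different densities, and both CD276 and SLC1A5 may affect proliferation. Division could then imitate part of the rescue. However, the monolayers start confluent and spend only 24 hours without serum. Division will not stop entirely, but differences in it are unlikely to rival a halving of motility.

The medium change also removes growth factors and could, in principle, deprive the transporter of its substrate. Standard RPMI-1640 as used for culture supplies about 2 mM glutamine, however, well above the concentration SLC1A5 needs, and serum is only a minor source. Spontaneous glutamine breakdown over one day is modest. Serum withdrawal will probably slow all groups, but these carcinoma cells should still move enough to be compared.

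The tip damages edge cells and scrapes away some deposited matrix, while calcium-free PBS can loosen junctions and attachments. Either could distort closure if one derivative peeled away preferentially. Two brief washes are mild treatment for adherent squamous monolayers, though, and all groups face the same scraped surface. Measuring against each field's starting gap accounts for most variation in scratch width.

The data should therefore show the underlying pattern in both lines: controls close most, CD276-knockdown cells close roughly half as much, and knockdown cells with added SLC1A5 recover most of the difference. Purely as an illustration, 60% closure in controls would correspond to roughly 30% after knockdown and 50 to 55% with rescue. Absolute closure may differ between KYSE150 and KYSE450, and any control wound that shuts before 24 hours would compress the contrast, but the assay should reveal both the defect and its rescue.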